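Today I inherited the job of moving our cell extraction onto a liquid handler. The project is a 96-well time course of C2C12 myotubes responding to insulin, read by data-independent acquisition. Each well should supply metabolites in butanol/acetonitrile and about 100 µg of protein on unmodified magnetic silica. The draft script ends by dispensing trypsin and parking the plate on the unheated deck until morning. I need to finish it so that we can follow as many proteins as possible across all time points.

The final command is the one I most need to rewrite. A robot leaves the same solvent-aggregated protein on silica as a hand pipette does, and the acquisition method cannot detect material left in the plate. I expect something like a quarter more identifications from heat-stable rapid trypsin at 60 °C than from a night at ambient temperature. That means I need a heated shaker and the proper enzyme, as ordinary trypsin may not survive.

My script will run as follows.

1. I'll dispense 420 µL of cold 3:1 n-butanol:acetonitrile onto each sample in a solvent-resistant deep-well plate, then 80 µL of aqueous beads at ten times the protein mass. I'll pick 400 nm beads, which tend to yield more metabolite features.
2. I'll pause for five minutes of cold sonication and five on ice, then magnetize and save the extract.
3. The robot will resuspend the beads in 100 µL of rapid digestion buffer with TCEP at 5 mM and chloroacetamide at 20 mM.
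4. It will add 10 µg of rapid trypsin per well, and the sealed plate will shake at 1,000 rpm and 60 °C for 40 minutes. If enzyme is short, 4 µg for an hour is nearly as good.
5. It will move the supernatants to a clean plate and add 50 µL of 2.5% trifluoroacetic acid before desalting.

The evidence behind this is slim, so I'll first run four identically loaded wells under each script, on separate plates. I'll rank them by proteins, peptides, coverage and coefficients of variation. I won't make cleavage completeness the acceptance test, since a small recovered fraction can be very thoroughly cut.

Because enzyme, dose, buffer and heat all change together, a win won't prove that long incubation is harmful. An overnight run at 37 °C or a different bead coating would need its own test.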